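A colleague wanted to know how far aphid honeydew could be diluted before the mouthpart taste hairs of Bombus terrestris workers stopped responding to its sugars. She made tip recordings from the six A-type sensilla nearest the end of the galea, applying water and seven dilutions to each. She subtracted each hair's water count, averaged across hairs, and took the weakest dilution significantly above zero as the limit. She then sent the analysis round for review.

Recalculate the limit using only hairs 1–3, counted from the tip, in every bee. Hairs 4–6 fire more to water, and those spikes cannot be sorted from the main sugar neuron's. Because solutes suppress water firing, your subtraction probably removes spikes that the honeydew had already silenced, so detectable dilutions can appear inactive. An additive position term makes the same mistake. Compare each dilution with water on the three retained hairs. Evidence for this pattern is limited, so check your blanks by position to confirm that those hairs are the quietest.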